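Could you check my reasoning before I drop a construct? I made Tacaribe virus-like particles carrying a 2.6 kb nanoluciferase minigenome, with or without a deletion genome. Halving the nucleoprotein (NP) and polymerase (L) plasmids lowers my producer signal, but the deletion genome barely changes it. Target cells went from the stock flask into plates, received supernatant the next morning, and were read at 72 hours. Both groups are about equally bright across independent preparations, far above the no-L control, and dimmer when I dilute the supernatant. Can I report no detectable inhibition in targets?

Readings like yours arise when particles deliver a minigenome, together with its associated NP and L, to cells that then express the reporter. A deletion genome can lower that signal by reducing delivery or by competing for those proteins after entry.

Equal signals can mislead when targets have been transfected with NP and L plasmids, because an abundant supply can hide inhibition, probably by relieving competition. Your targets went straight from the flask to the plate and received only supernatant, so they had no such supply. Your controls also show that producer helpers are limiting and that the target signal follows input. The ordinary reading is right.

For each independent preparation, divide the target signal with the deletion genome by the signal without it. Average the log ratios, calculate a confidence interval, and convert back to the ratio scale. Report no detectable inhibition under these conditions, using the interval to show how large an effect you could have missed. If it excludes a reduction you would care about, drop the construct.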